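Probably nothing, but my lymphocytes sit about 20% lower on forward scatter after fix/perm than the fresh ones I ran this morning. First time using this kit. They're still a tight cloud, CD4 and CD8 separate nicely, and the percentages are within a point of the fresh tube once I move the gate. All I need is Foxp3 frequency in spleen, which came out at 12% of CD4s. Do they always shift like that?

Yes, that's normal. Fixation and permeabilisation change cell size and refractive index, so lymphocytes usually drop on forward scatter, and 20% is unremarkable with a Foxp3 buffer set. A tight cloud, clean CD4 and CD8 separation and matching percentages all say the prep is fine. Your 12% is also right in the usual range of about 10 to 15% of CD4 cells for mouse spleen.

Moving the gate was the right thing to do, and there's no need to repeat anything. For future runs:

1. Save a separate template for fixed cells. If the cloud sits near the forward scatter threshold, raise the gain a little so that you don't clip the smallest cells.

2. Keep the kit, fixation time and temperature the same, which makes the shift reproducible.

3. Spin a little harder after fixation, around 500 to 600 g for five minutes, if recovery is ever low. Permeabilised cells form loose, translucent pellets that are easy to pour away.

Keep today's result and carry on.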